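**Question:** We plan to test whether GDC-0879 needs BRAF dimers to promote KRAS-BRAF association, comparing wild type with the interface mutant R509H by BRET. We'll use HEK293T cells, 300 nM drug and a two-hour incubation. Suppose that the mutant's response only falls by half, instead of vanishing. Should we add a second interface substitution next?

**Best answer:** You're counting on one alteration to remove just one property. Properties that share a structure often fail together, and the intended one gets all the credit. Stripping lipids from brain tissue nearly erases its MRI contrast, but also swells it, so the lipids' share is probably overstated.

Your unintended loss is drug binding. R509H weakens binding of type I inhibitors such as GDC-0879 about four- to sevenfold, while sparing type II binding. Even a halved response could therefore exaggerate dimer dependence, and another substitution might make that worse.

First measure each compound's Ki on purified wild-type and mutant kinase domains. Extend the doses where binding is weaker, and measure cellular dimerization across that range. Credit a lost response to lost dimers only if binding is preserved and the dimers are gone.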